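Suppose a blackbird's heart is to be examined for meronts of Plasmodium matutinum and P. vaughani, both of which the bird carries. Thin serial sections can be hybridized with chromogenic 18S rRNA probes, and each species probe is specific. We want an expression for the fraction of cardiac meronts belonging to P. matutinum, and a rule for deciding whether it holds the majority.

Compare the summed species counts with a genus count, and express any shortfall through bounds. These probes can jointly label fewer meronts than a genus probe in co-infected blackbirds, which dividing by their sum conceals.

Stain consecutive sections together as genus, matutinum, vaughani, genus. Across matching regions, let A and B be the species counts and G the genus mean.

If the genus probe finds essentially everything, G = A + B + U, where U counts unassigned meronts. Specificity means that all A belong to matutinum and none of B do. Some number x of the unassigned also belong to matutinum, making its share (A + x)/G. Since x lies between 0 and U:

A/G ≤ share ≤ 1 − B/G.

Nothing here depends on the unresolved question of whether the meronts stained poorly or lacked the targets. Success is not guaranteed, however. The algebra follows from its assumptions, but its performance on real sections is unproven.

Treat sparse counts as inconclusive, and recheck specificity and genus staining if the sum exceeds G. With close agreement, use A/(A + B). When U consistently exceeds genus scatter, report U/G and the bounds, and award matutinum the majority only if A/G is clearly above half.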